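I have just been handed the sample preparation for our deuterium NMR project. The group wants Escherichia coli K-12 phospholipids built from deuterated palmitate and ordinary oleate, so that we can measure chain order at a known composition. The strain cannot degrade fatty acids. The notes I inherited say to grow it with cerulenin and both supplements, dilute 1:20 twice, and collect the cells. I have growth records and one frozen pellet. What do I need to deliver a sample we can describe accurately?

I need GC/MS of the phospholipid fatty acids, as methyl esters, at every passage, and I should harvest only when native chains are below our tolerance. Unlabeled palmitate and cis-vaccenate will be my markers, provided I can resolve the latter from oleate.

Two passages look sufficient because 20^(-2) is 0.25%, but that assumes the cells make nothing new. Bacillus subtilis can need five to eight to adapt and clear its own chains, possibly because some synthesis persists. Support for that range is slim, and E. coli may never clear fully, so I will use it only for ordering supplies.

I also have to titrate our cerulenin and confirm that the supplements rescue growth. If they cannot, this approach is out. Each passage gets fresh inhibitor and a companion flask without fatty acids. A cloudy companion means the block failed, while a clear one still leaves room for slow synthesis. If my markers stall, I will revisit the inhibitor.

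I will measure the final harvest as well. Until it is analyzed, the old pellet gets recorded as having had two passages, with unknown native content.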